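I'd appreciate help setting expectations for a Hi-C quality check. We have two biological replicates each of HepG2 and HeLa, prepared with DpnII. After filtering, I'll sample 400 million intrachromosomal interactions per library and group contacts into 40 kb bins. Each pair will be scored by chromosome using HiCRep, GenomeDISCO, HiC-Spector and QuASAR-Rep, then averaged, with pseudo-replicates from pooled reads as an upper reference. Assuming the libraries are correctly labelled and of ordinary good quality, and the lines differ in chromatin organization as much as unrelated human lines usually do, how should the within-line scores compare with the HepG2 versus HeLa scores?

Depth relative to bin size is what I'd check, since sparse bins make replicates look noisy and very coarse ones blur cell-type differences. Here, 400 million contacts over roughly 75,000 bins gives about 5,000 per bin, and 40 kb still resolves domains and compartments. Neither extreme applies, and every pair has the same depth and binning.

Expect pseudo-replicates to score highest, biological replicates close behind, and HepG2 versus HeLa clearly lower with all four methods. The methods use different scales, so compare pairs within each one. Between-line scores can still look respectable because human cells share much of their folding, but both lines' replicate averages should exceed every between-line average.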